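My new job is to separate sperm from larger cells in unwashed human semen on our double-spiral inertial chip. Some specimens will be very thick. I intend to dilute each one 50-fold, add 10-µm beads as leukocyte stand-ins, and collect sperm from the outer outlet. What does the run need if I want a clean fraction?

I should give highly viscous specimens about four passes, feeding the outer output back in and discarding the inner output each time. Even at this dilution, most beads leave with the sperm on the first pass. The sperm still focus normally, so counting them alone would fool me, and I must count beads too. Separation recovers after one or two poor passes. By the fourth, I can expect to keep most sperm and lose nearly all the beads, with removal only slightly behind that for thin semen. I'll book time for four passes.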